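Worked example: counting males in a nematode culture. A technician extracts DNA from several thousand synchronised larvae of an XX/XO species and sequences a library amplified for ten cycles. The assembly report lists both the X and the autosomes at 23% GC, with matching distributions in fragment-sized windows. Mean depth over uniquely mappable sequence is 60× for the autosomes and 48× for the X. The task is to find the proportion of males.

The usual estimate is 2(1 − R), where R is the X:autosome depth ratio, and its weakness is assuming that females give 1. In amplified libraries from AT-rich genomes, an X just two points poorer in GC may lose about a third of its depth, mimicking males. Evidence is mixed, so such cases need checking against known females.

Here, however, the GC distributions match, so amplification affects the chromosomes alike and the ordinary formula applies. R is 48/60, or 0.80. Assuming equal DNA per larva, the culture is 40% male.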